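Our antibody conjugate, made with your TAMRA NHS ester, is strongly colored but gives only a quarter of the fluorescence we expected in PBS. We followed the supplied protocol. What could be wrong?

The likeliest cause is overlabeling. Neighboring TAMRA molecules stack into dimers that absorb strongly but barely fluoresce, and even the standard protocol can overshoot if the antibody amount was overestimated.

Take an absorbance spectrum in PBS. A band near 520 nm that rivals the 555 nm peak indicates stacking. Then dilute equal aliquots into PBS with and without 1% SDS. Much greater brightening than free dye shows under the same treatment confirms quenching. Calculate labeling from the unstacked spectrum, correcting A280 by about 0.3 times the dye peak absorbance.

Aim for two to three dyes per antibody. An overlabeled batch cannot be repaired, so label small portions of fresh antibody with three-, five- and eightfold molar dye excesses, at about 2 mg/mL in bicarbonate, pH 8.3, for an hour at room temperature. Choose by signal over background in your assay.

Unreacted dye sticking to the antibody can look similar. It runs at the front on SDS-PAGE and calls for further size exclusion cleanup. A colored pellet after spinning indicates aggregates, which also favors lighter labeling.

If the spectrum looks normal, dilute below 0.05 absorbance to exclude inner filtering, and read near 580 nm with 545 nm excitation. If lightly labeled antibody remains dim, switch to a sulfonated dye such as Alexa Fluor 555.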